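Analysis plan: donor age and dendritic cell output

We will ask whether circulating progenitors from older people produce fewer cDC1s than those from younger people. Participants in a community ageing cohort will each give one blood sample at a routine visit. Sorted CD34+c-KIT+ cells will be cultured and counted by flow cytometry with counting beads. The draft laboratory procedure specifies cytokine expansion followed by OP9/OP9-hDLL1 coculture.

Routine visits supply non-mobilized blood, whose progenitors can fail in feeder-free expansion and do badly on OP9-only stroma. Low counts in both groups could then conceal an age difference.

We will therefore seed 1,000 unexpanded progenitors per round-bottom well onto 2,250 human marrow mesenchymal stromal cells (16 Gy) and 750 OP9-hDLL1 (30 Gy), plated 24 hours earlier. We anticipate expansion on the order of 100-fold, some ten times the draft stroma's yield, with cDC1-like cells better represented.

Supplemented IMDM with 10% fetal calf serum will contain FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL), with half changes every six to seven days. All participants will share one stromal lot.

The outcome is live XCR1+CLEC9A+ cells divided by progenitors seeded. We will average wells within donors and compare age groups with a Mann–Whitney test.

Because evidence is sparse and inconsistent between laboratories, a pilot in both age groups will check the feeder advantage and fix one harvest day between 14 and 21.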